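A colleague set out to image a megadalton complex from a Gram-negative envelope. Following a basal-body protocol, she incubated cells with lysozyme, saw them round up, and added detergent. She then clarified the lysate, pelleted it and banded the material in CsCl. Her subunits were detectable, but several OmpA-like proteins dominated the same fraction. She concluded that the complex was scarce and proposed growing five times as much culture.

More culture would scale up the contaminants too. When several abundant proteins share a peptidoglycan-binding domain, suspect leftover wall. Cells can round up while digestion is still incomplete, and the remaining fragments may hold these proteins in particles that escape clarification and follow the target through CsCl.

She should expose the wall first and digest it afterwards. That means lysing in 1% dodecyl maltoside, clarifying at 10,000 × g for 25 minutes and pelleting at 140,000 × g for 40 minutes. She should resuspend this pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside and 5 mM EDTA, with protease inhibitors and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, she must pellet again, since that spin separates the complex from the released proteins. The gradient comes last.

This explanation is inferred from limited work in one species, and timing was not isolated from other protocol differences. Processing half a harvest each way will show her whether the OmpA-like bands fade relative to her subunits.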